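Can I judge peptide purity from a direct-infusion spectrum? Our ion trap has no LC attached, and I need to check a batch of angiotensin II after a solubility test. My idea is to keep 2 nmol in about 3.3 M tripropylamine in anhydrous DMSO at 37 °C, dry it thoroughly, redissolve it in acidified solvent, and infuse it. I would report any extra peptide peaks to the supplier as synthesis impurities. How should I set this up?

Run a second portion with a non-amine base at matching pH, desalt both portions, and compare them at 40.031 Da above the peptide. That is about 40 m/z units for the singly charged ion and 20 for the doubly charged ion.

Tripropylamine brings trace propionaldehyde with it, even when new or distilled. This condenses with the peptide, and anhydrous DMSO doesn't prevent it. The product forms in the tube and survives drying, so the choice of spectrometer won't spare you. You could end up blaming the supplier for something you made. If the peak appears in both portions, suspect an aldehyde source other than the base.

To prevent it, make up 131 μmol tripropylamine and 12 μmol n-propylamine to roughly 40 μL in anhydrous DMSO. Give the mixture 20 minutes at room temperature so that the primary amine captures the aldehyde, and only then add your 2 nmol. With angiotensin II, this leaves no detectable adduct. Verify that with your bottle, and query the supplier only about peaks that are also present in untreated peptide.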